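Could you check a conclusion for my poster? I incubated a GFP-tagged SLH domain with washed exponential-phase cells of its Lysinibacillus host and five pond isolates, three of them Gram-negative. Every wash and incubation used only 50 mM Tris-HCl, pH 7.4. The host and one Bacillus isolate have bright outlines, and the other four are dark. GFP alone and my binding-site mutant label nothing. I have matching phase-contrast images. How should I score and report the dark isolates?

Locate intact cells in phase contrast first, then read their fluorescence against the GFP-only control for the same isolate. If the four dark isolates match that background, report them as showing no detectable binding.

Dark cells become ambiguous when they have been exposed to EDTA, which can shed lipopolysaccharide or disturb an S-layer and take a surface ligand with it. Your cells met only Tris, so you have already measured binding to untreated surfaces. The ordinary reading holds, and you need no further staining.

To finish the poster, confirm that probe and control images share the same exposure and display settings. Leave out fluorescent debris, since fragments can bind a probe that whole cells do not. Show the host beside the negatives to demonstrate that the protein was active, and show the mutant beside the Bacillus isolate to support binding through the usual site.

A suitable caption is: "The fusion labeled its host and one Bacillus isolate, with no detectable binding to four other isolates under these conditions." Keep the claim to those strains, because their relatives may differ.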